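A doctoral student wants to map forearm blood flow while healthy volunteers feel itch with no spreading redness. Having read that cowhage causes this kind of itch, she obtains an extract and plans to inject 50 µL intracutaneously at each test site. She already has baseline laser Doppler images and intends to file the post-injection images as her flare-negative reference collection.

Spreading perfusion signals arise when mechano-insensitive C-fibres trigger an axon reflex.

**Will her images be flare-negative?** Probably not. Injected cowhage flares over roughly ten times the area seen with spicules.

**Why would delivery matter?** Injection apparently reaches deeper mechano-insensitive endings that spicules miss, although this explanation is inferred.

**What should she inject?** She should use 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, which largely spare those fibres. Slight local redness from BAM8-22 is acceptable. Pilot scans against vehicle and histamine should confirm her choice.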